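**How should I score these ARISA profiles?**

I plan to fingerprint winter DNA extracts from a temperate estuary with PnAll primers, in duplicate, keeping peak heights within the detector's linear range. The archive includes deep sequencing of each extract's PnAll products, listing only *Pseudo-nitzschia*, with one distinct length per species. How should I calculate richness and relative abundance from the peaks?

**Best answer**

Saturated peaks are the usual concern with proportions, but staying in the linear range avoids them.

You are letting amplification stand for genus membership. Any such shortcut overcounts if the setting contains unrecognised organisms that also qualify. This is why Arctic PnAll peaks need classifying: *Fragilariopsis oceanica* contributes a 190 bp product, and unidentified peaks may be other polar genera.

Your archive, however, independently identifies what these primers amplify from these very extracts, and it is all *Pseudo-nitzschia*. With a verified local size list and no outsiders, ordinary scoring works. Size the peaks, apply your normal noise threshold, and count each as one species. Divide each height by the summed heights to obtain its share of amplified copies.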